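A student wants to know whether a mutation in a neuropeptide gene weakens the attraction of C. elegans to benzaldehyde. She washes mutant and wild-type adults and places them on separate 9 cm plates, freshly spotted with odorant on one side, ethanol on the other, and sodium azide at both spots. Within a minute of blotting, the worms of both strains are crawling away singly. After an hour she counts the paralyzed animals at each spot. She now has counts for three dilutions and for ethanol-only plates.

Both strains were moving singly within a minute, which means that they met the gradient at the same stage. This matters because some strains start late. Touch-insensitive mec-4 worms clump for about 15 minutes after washing, while the odorant evaporates and spreads, so an immediate start should understate their chemotaxis. With such a strain, all plates are left until the worms disperse, odorant is added next, and azide follows 5 minutes later.

The student's worms had no such delay. Her one-hour assay is appropriate, and repeating it with a waiting period would correct nothing.

For each plate, she should calculate the chemotaxis index as (odor − control) / (odor + control), using counts from equal areas centered on the two spots. She should also record the fraction of worms trapped, since an index resting on a few animals is unreliable. After confirming that the ethanol-only plates score near zero, she can compare the strains at each dilution, treating each plate as one replicate.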